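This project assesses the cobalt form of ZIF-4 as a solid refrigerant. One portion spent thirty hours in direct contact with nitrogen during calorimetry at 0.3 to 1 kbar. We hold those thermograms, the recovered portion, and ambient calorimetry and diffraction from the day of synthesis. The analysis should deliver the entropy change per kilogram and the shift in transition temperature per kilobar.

Nitrogen can enter this framework's pores, and it had thirty hours to do so. In the zinc form, that is long enough to displace the transition lastingly by tens of kelvin and leave roughly half the mass inactive, partly as a dense polymorph. Whether cobalt behaves alike needs checking, so the synthesis-day data will not serve as our default reference.

We will first characterize the recovered portion as a new material, with a wide ambient-pressure scan and quantitative diffraction on both sides of its transition. Its active share will be f = 1 − w(dense) − w(untransformed), with both terms relative to total mass.

We will report ΔS(active) = ΔS(total)/f, marked as a lower bound if any inactive material escapes quantification. Cooling estimates will use ΔS(total), because a device carries the inactive powder too.

The new ambient result will accompany the pressure data but stay out of the dT/dp fit, since decompression probably releases some gas. Fresh portions exposed for progressively longer times will show whether changes occur and when they stop.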